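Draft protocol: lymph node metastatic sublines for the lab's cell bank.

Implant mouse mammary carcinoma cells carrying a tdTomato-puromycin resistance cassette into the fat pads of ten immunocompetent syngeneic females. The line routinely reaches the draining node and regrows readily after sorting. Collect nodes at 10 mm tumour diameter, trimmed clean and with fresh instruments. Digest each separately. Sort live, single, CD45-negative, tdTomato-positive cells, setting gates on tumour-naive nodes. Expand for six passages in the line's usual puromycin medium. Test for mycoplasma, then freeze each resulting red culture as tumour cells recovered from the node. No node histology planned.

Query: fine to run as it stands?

What could be red in a node without being a tumour cell? I think first of macrophages that have eaten tumour debris. They should fall outside the CD45-negative gate. Could lymphatic endothelial or stromal cells pick up red material too? Yes, and they would pass that gate. But borrowed protein dilutes with division and gives no lasting puromycin resistance. Six selected passages should remove them. Gates set on naive nodes cover autofluorescence.

Could real tumour cells come from outside the node? That matters, because a fat pad tumour can grow close to it, and stray cells would survive every later step. However, the nodes are trimmed clean and taken with fresh instruments. I judge that risk small. What about tumour cells fused with host cells? Such hybrids could keep the cassette. I expect them to be rare, and any still displaying CD45 are excluded.

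Could a node hold tumour cells and yield nothing? An immunocompetent mouse can select against a foreign reporter, and the cassette can be silenced. Sorting can also kill fragile cells. Yet this line routinely reaches the node and regrows after sorting. An occasional miss would cost a subline without mislabelling the others.

Does skipping histology matter, then? I would want it to claim established metastatic deposits, since sorting cannot separate those from cells that have just arrived. I would want an animal comparison to claim greater metastatic ability. Your label claims only tumour cells recovered from the node, and the procedure supports that. Separate digests keep the isolates independent, and mycoplasma testing is already included.

I am fairly confident this is fine. Run it as it stands.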